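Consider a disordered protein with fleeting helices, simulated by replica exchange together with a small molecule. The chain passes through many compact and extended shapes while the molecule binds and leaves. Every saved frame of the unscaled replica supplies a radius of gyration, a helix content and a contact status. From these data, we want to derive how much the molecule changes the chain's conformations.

Let B, U and A be the mean radii of bound frames, unbound frames and a matched protein-only run. Then B − U = (B − A) − (U − A). The last term should vanish at equilibrium in a large box, but can approach 1 Å in seemingly converged runs, mimicking compaction. Its generality is uncertain, so run the protein alone, check U − A, and report B − A with blocking errors combined in quadrature. Since different distributions can share a mean, also compare compact helical populations on joint size–helicity maps of the bound and protein-only ensembles.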